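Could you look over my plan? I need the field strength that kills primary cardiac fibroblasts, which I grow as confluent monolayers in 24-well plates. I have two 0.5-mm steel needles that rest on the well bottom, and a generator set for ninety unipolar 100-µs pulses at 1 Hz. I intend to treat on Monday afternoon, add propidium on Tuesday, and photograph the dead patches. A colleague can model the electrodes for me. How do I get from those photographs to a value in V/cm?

The usual approach is to match the next-day lesion border to a field simulated for two identical needles, but here both the field and the border could be wrong. Lethal trains of pulses around 100 µs or longer can coat a thin cathode with insulating bubbles. These redistribute current at both electrodes, causing errors of unknown size and direction. Overnight, dead cells also detach and survivors move in, which can shrink the lesion. Since the field falls roughly as 1/r, a radius one fifth smaller inflates the threshold by about a quarter, however crisp the border looks.

I would do it this way.

1. Keep a 0.5-mm anode, but fit a 1.2-mm cathode, with centers 2.2 mm apart. The wider cathode has a lower surface field, which discourages bubbling.
2. Have your colleague simulate those electrodes, the well, and the liquid depth at 1 V, reading the field about 5 µm above the bottom.
3. Pulse in medium with 25 mM HEPES, at a voltage that puts the border 0.3–1 mm from the electrode. Check heating with a thermochromic sheet under the tips.
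4. Stain on Monday, 2–4 hours after pulsing. Staining within minutes would count cells that could still reseal.
5. Measure r from the anode center to the border, perpendicular to the line joining the electrodes. Avoid the cathode, where cells may peel.
6. Calculate the threshold as V × e(r), the applied voltage times the simulated field per volt at that point.
7. Repeat at another voltage. The border should move while the threshold holds.

Results differ between labs, and the cutoff and dimensions rest on qualitative observations. Watch your strongest train for gas, and redo affected wells once it is eliminated. Also stain separate wells at times up to 24 hours, choosing the largest lesion after resealing, since your fibroblasts may die slowly. Your value will apply only to this pulse duration, number, and rate, and will need separate validation in tissue.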